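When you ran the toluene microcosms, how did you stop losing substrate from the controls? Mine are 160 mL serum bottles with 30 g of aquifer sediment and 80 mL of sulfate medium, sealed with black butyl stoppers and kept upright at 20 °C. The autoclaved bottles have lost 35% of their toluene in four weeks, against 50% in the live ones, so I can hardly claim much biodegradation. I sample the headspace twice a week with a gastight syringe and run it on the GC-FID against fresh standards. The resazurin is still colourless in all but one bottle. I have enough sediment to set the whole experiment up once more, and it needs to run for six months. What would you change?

I'd change the stoppers first, because black butyl absorbs toluene and is the likeliest cause of your loss.

1. Use thick PTFE-faced butyl septa with crimp seals. Mininert valves on matching bottles are an alternative, but are less dependable at excluding oxygen over six months.

2. Sample every three to four weeks with a fine side-port needle, since each puncture exposes rubber and can leak. Keep some bottles unpierced until the end, and exclude any that turn pink.

3. Store the bottles inverted in the dark, so that liquid covers the seal.

4. Allow two or three days before taking time zero, so that sorption to sediment isn't counted as loss. Match the standards' temperature and headspace ratio to the bottles.

5. Run at least triplicates, and autoclave the controls on three successive days before adding toluene, since spores can survive one cycle.

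Before committing the sediment, compare both closures for two or three weeks using sterile medium and toluene, with pierced and unpierced sets. Loss with unpierced butyl indicates absorption, extra loss after piercing indicates seal damage, and no loss points to the sediment. If neither closure holds, use sacrificial flame-sealed ampoules.

Keep your current bottles going, as sulfate reducers can lag for months. Also track sulfate against toluene-free live controls. About 4.5 moles consumed per mole of toluene would independently support biodegradation.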